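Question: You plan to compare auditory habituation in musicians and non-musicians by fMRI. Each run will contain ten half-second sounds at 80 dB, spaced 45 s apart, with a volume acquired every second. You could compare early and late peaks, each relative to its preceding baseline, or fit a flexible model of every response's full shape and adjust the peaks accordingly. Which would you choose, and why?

Model answer: An early-to-late decline is a derived score, and it misleads if groups differ in something else that alters it. With rapidly repeated stimuli, that something can be the BOLD undershoot. Each response rides on its predecessors' negative tails, so a group with shallower tails appears to habituate less.

This requires the next sound to arrive before the last undershoot has ended. The response to a brief stimulus, undershoot included, is essentially over in about 30 s, and these sounds are 45 s apart. Late peaks therefore start from a recovered baseline, just as early ones do, and the flexible model would add parameters with no overlap to remove.

I would measure each peak against its own baseline and compare the early-to-late change between groups.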